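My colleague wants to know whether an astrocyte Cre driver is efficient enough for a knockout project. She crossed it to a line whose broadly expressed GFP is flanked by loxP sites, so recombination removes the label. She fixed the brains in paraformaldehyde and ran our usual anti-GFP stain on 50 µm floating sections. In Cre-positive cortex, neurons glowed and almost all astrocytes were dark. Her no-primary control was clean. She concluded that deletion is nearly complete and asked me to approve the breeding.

I would hold the breeding until she shows that her stain finds astrocytes that still have GFP. In aldehyde-fixed brain, these cells can stain poorly next to strongly labeled neurons, probably because masked epitopes push thin, dim cells below detection. Every astrocyte missed this way counts as a successful deletion. Her control tests only for unwanted signal.

She should take adjacent sections from Cre-positive mice, Cre-negative reporter littermates and mice without GFP, and proceed as follows.

1. Wash the sections and leave half unheated. Hold the others at 80°C for 15 minutes in 0.1 M Tris, pH 8.0, plus 50 mM glycine, then cool and rinse in 0.1 M phosphate buffer. She should not count on detergent or a room-temperature glycine quench as a substitute.
2. Block everything for 12 hours at 4°C in phosphate buffer containing 10% horse serum and 0.4% Triton X-100.
3. Add rabbit anti-GFP and a marker antibody from another host, initially at 1:1,000, for another 12 hours at 4°C. Use NeuN for neurons, and supplement GFAP with S100β or SOX9 for cortical astrocytes.
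4. Wash, incubate overnight at 4°C with fluorescent secondaries at 1:1,000, wash again and mount.
5. Image the antibody signal at one sensitive confocal setting, taking cutoffs from identically treated GFP-free tissue.
6. Calculate the GFP-positive fraction of marker-positive cells in each region.

If heat uncovers more astrocytes without labeling GFP-free tissue or damaging morphology and markers, she should use it for every genotype. The evidence for this treatment is narrow, so she can drop it if the pairs agree.

Once Cre-negative astrocytes stain reliably, she can estimate deletion as 1 − (fraction with Cre ÷ fraction without Cre). If they stay dark even after heating, this reporter cannot tell her whether the driver works.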